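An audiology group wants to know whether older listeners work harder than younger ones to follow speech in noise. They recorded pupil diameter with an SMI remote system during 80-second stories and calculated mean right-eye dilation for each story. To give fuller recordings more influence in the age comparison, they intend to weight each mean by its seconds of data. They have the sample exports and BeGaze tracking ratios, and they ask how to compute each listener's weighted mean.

The weights follow from how time gets classified. Split a story's duration T into measured time M, blink-labeled time B and other lost time L, so that T = M + B + L. SMI's ratio R penalizes only L, giving approximately R = (M + B)/T. Hence R × T overstates M by about B.

Ordinary blinking keeps B small. However, the detector apparently imposes no maximum duration, so B can absorb long dropouts. A 30-second dropout labeled as a blink would leave at most 50 measured seconds while earning a weight near 80. If one age group drops out more, the comparison could be distorted.

M must therefore come directly from the right eye before interpolation: M = N/f, where N counts positive diameters without blink labels and f is the sampling rate. Provisionally exclude stories with blinks over five seconds, poor coverage M/T or bad baselines. Remove 100 ms on each side of blinks and recount to obtain usable seconds U. Each listener's mean is then Σ(U × dilation)/ΣU, with dilation recalculated from the cleaned samples.

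How large B usually gets is uncertain, so plot M/T against R for each age group.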